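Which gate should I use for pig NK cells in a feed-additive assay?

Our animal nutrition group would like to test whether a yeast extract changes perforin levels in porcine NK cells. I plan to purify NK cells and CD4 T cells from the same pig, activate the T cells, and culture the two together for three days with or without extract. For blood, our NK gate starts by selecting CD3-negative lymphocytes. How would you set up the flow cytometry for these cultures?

Best answer: Human NK cells cultured in contact with activated CD4 T cells do not all stay CD3-negative. A fraction pick up CD3 from the T cells, and many stain dimly for CD4, so excluding CD3 loses roughly 5–40% of them. This is established for healthy-donor cells with autologous, bead-activated T cells. For pigs, treat it as possible. Your blood gate could then leave you measuring perforin in only part of the NK population.

Mark the NK cells before mixing. Stain them with 5 µM CFSE for 10 minutes at room temperature, wash, and add them to the T cells. Keep labelled NK-only wells alongside, with and without extract.

At harvest, stain for viability, your porcine NK markers, CD3 and CD4, then fix, permeabilise and stain for perforin. Select live, CFSE-positive singlets, including cells dimmed by division.

Compare CD3 and CD4 on those cells between mixed and NK-only wells. If neither rises, your usual gate is fine. If either rises, as the human behaviour would suggest, report perforin from the whole CFSE-positive gate.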